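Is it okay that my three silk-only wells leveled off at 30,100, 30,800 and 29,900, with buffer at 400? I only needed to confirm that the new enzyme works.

Yes, that's a good result. Your wells agree to within about 2% of their mean and read roughly 75 times the buffer. Assuming this is the usual HRP and peroxide reaction, a rise to a plateau is just what you'd expect as dityrosine forms, so the enzyme works and you can go ahead with it.

Silk fluoresces a little by itself, so the climb from the starting value is the real evidence. If you didn't catch the early readings, compare with a well of silk without enzyme, or check with a pipette tip that the wells have gelled.

Save the curves along with the recipe, gain and lot number for checking the next bottle. The time to half the plateau is the best number to compare, since a weaker enzyme can still reach the same final level.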